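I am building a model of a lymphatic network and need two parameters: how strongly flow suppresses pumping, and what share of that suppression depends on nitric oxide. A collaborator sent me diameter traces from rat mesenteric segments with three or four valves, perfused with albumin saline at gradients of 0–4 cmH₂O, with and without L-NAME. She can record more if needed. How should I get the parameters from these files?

Best answer: People usually regress frequency on gradient, but here that would probably yield a misleading slope near zero. Segments this long seldom respond, even when healthy, likely because shear is too low. Ask for unsupplemented two-valve segments, which mostly do respond, recorded before and after 100 µM L-NAME. Fit both parameters to those. Luminal L-arginine at 1 mM makes most long segments respond, but gives enhanced values and often defeats L-NAME, so keep it out of blockade experiments. Evidence is sparse, so have her check the length effect on her rig.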